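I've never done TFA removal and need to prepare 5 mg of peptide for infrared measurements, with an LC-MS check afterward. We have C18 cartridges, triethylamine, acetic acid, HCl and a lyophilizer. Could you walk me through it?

Use HCl exchange and lyophilization. HCl displaces TFA, whose band near 1673 cm⁻¹ overlaps amide I, and chloride doesn't absorb there. You won't need the triethylamine.

Set aside about 50 µg for comparison, then dissolve the rest at 1 mg/mL in 10 mM HCl, adding a little acetonitrile if it won't dissolve. Use a tube no more than a third full. Let it stand for five minutes, freeze it thoroughly in liquid nitrogen or dry ice, and lyophilize overnight under a pierced cap. Do three rounds in total, then one from plain water. Check first that your lyophilizer can tolerate HCl vapor.

Record a spectrum and look for loss of the TFA bands near 1200 and 1147 cm⁻¹, which are more telling than 1673 because peptides also absorb there. If they persist, repeat the exchange. For measurements in heavy water, lyophilize once more from that solvent.

If the peptide is acid sensitive, load it onto a conditioned C18 cartridge with at least 200 mg of sorbent, wash with ten bed volumes of 1% acetic acid, elute with 60% acetonitrile containing 1% acetic acid, and lyophilize. Keep the washes, and expect acetate bands near 1560 and 1410 cm⁻¹.

For LC-MS, run the before and after samples at about 10 µg/mL in 0.1% formic acid. This confirms that the peptide is intact, but won't prove that TFA is gone.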